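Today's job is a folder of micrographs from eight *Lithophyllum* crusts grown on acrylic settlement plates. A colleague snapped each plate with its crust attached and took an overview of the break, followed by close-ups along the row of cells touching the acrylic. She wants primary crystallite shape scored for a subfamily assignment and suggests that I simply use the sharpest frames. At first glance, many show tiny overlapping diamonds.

Is there any reason not to take these frames at face value? Choosing by sharpness goes wrong when it lands me in the perithallus, where primary crystallites often look like rough grains and a rhomboidal specimen can be misfiled. The epithallus is seldom much better. But these close-ups follow the cells touching the acrylic, which makes them primary hypothallus. They already show the tissue I would want, so I can do as she suggests. I don't need more microscope time or a search for overgrown conceptacles.

I'll work through the folder in this order.

1. I'll pick the sharpest frames showing walls shared by neighboring filaments. Cross walls have little or no primary calcification to score.
2. In each frame, I'll trace outward from the lumen, past its granular lining and the radial secondary rods, to the outermost layer. Its crystallites lie parallel to the membrane, and those are the ones she is asking about.
3. I'll judge shape only where the plates face me. Anything resembling a rod running along the cell outline could be a plate seen sideways.
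4. I'll check the diamonds against the scale bar. I expect thin, close-set rhomboids of about 0.3–0.4 µm, perhaps several layers deep.
5. I'll require agreement among several cells per crust and log each result as primary hypothallus. All eight will then be directly comparable.
6. I'll note separately whether the secondary rods are radial.

Wherever both features hold, I'll tell her that the walls support Lithophylloideae. Naming species would take other characters or DNA.

My reply will also mention that hypothallial scoring has only modest backing, with uneven results in other labs, and that these rhomboids may not be unique to the clade. Since published schemes describe epithallial and meristem walls, I'll check my reading against the basal layer of a sequenced reference.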